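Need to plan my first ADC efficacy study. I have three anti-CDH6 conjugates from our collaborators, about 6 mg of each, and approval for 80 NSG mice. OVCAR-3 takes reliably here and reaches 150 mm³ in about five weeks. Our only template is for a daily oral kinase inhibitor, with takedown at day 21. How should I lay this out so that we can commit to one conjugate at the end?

I'd run eight groups of eight: vehicle, each conjugate at two doses, and a payload-matched nonbinding ADC at the higher dose. Implant all 80 and randomize 64 at 150 to 200 mm³. Keep all three even if one kills poorly in culture, provided it binds specifically and internalizes, since a moderate-affinity binder can still win in mice.

Give one intravenous dose, starting around 1 and 3 mg/kg for MMAE or DXd, or 2 and 5 for DM4. Each conjugate needs under 2 mg. Request the control now, and give everyone about 30 mg/kg human IgG a day beforehand, since NSG mice can clear ADCs rapidly through Fc receptors.

Measure tumors and weights twice weekly for 60 to 90 days or until humane endpoints, amending your protocol if necessary, because all three could look identical at day 21.

Choose on time to regrowth at the lower dose and tolerability, breaking ties on exposure and aggregation. Take sparse bleeds on days 1, 3, 7, 14 and 21, since clearance differences may only appear after the first week.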